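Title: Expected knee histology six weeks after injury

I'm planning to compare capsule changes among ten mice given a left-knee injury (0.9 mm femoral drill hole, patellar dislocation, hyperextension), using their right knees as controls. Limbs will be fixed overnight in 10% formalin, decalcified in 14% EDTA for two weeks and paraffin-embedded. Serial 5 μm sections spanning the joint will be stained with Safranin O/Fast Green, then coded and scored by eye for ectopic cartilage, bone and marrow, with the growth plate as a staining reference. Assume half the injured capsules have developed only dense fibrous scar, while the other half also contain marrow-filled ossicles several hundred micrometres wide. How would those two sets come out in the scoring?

One concern is that decalcification removes mineral, so dense scar or a section fold might be mistaken for bone, since all can stain with Fast Green. However, EDTA preserves bone architecture, including osteocyte lacunae and marrow cavities. An ossicle 300 μm wide would span roughly sixty serial sections, whereas folds and tears do not recur as a coherent structure or generate marrow cells. Artefacts are therefore very unlikely to confuse these groups.

A normal sesamoid, ossified meniscal horn or displaced patella could be a more convincing mimic, because each can contain marrow. Their attachments can be traced through the series and compared with the right knee, making systematic misidentification unlikely.

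The two sets should separate clearly. Capsules with ossicles will score positive for ectopic bone and marrow, with red cartilage only where a cartilaginous rim or remnant persists. Scar-only capsules will look thickened and green but score at or near zero for all three features, like the controls. About five of the ten injured knees will thus score positive. A zero will mean no ectopic skeletal tissue, and recording the scar itself would require a separate fibrosis or thickness score.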